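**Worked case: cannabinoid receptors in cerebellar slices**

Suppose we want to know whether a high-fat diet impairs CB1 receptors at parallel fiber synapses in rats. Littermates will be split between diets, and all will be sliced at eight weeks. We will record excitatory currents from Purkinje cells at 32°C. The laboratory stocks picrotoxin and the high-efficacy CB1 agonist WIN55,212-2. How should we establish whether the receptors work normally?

Most people would first worry about developmental differences, but these animals are matched for litter and age.

The harder matter is that a normal response to some probe will be taken as proof of health. A system with capacity to spare can satisfy an undemanding probe after heavy losses. Bloodstream trypanosomes, for example, grow normally with most of their mitochondrial ATPase gone. Their sensitivity to its direct inhibitor shifts only slightly, while blocking its fuel supply reveals a much larger difference, possibly because the remaining enzyme cannot cope with shortage.

Here the convenient probe is WIN, which probably needs few receptors to act fully. It could make a harmful diet look harmless.

In hippocampal cultures, WIN's maximum and EC50 can both survive a CB1 impairment that nearly eliminates endocannabinoid signaling. Results differ between laboratories, and in cerebellar slices this is only a suspicion. Test it by comparing WIN with the endogenous agonist 2-AG and the partial agonist THC in both diet groups. Start from the culture ranges, 0.1–10 µM for 2-AG and 0.01–1 µM for THC, and extend them until responses plateau, since oily drugs penetrate slices poorly. Stimulate at 0.1 Hz, and call the receptors functionally intact only if all three curves match.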